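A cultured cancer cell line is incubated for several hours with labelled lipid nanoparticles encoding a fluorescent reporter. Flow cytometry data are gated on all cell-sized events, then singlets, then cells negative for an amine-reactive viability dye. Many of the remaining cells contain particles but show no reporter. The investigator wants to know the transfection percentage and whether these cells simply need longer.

**1. What must be checked before concluding that expression is delayed?**

Check for damage, since particle-injured cells retain near-normal uptake, hardly express, and may pass the dye. Display the nonexpressers on forward versus side scatter against untreated cells, looking for reduced forward scatter. Incubate an unfixed aliquot with propidium iodide (5 µg/mL) and titrated Annexin V in calcium-containing binding buffer (15–30 minutes, room temperature, darkness). Dilute in that buffer and run without washing. Consider delay only for stain-negative cells in the main population, and report the damaged population separately.

**2. Suppose 30% of singlets are damaged and the dye removes half of those. How wrong is the percentage?**

With damaged fraction d and removed fraction e, the damaged share of the live gate is (d − e)/(1 − e). Here that is 0.15/0.85. If they express nothing, the reported percentage is about 18% below its true value, in relative terms.

**3. Would fewer nonexpressers tomorrow prove that they caught up?**

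No, because damaged cells may have disappeared. Repeat the checks at every time point and record absolute counts.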